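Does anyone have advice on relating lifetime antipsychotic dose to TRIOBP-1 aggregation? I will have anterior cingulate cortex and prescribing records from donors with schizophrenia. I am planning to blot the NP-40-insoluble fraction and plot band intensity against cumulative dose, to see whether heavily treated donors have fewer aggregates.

Blotting an NP-40 pellet is customary, but a weaker band there need not mean fewer aggregates. In some sets of cortex, though how widely is unknown, this actin-binding protein is lower in patients' mild pellets yet detected more often in their stringent ones. Your slope could point the wrong way.

Use harsher washes, with 1.6 M sucrose, overnight DNase in 1 M NaCl, and two rounds of 0.5% sarkosyl. Confirm on pilot tissue that actin disappears and a known aggregate survives. Then score those pellets blind and model band presence against dose.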